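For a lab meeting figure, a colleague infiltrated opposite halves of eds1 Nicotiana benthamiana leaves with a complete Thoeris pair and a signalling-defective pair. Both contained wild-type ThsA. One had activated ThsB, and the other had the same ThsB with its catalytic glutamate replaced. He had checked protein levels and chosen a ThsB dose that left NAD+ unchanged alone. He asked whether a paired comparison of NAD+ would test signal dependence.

These readings arise from ThsA's basal NAD+ consumption plus whatever the producer's signal stimulates. A signalling-defective control can mislead when its mutation lies in ThsA's SLOG pocket, because damage there may release the enzyme and raise basal consumption. His mutation lies in ThsB, so both halves contain the same intact sensor and share a baseline. The paired comparison is sound. He should normalise NAD+ to tissue mass, calculate the difference within each leaf, and summarise across plants. Consistently lower NAD+ with active ThsB would support signal dependence.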